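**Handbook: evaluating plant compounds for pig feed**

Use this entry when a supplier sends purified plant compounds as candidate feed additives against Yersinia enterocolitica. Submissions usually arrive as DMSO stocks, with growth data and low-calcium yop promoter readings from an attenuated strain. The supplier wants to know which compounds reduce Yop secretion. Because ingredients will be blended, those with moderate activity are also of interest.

Measure secretion for every submitted compound. The promoter responds through feedback that appears to need about 70% inhibition, so reductions of 30–50% can leave it unchanged. Neither looser cutoffs nor qPCR can recover an absent response, and rescue of growth arrest is an unproven substitute.

1. **Calibrate the readouts.** Titrate known inhibitors, including a partial one, against secretion on gels. The threshold rests on few compounds, and a null mutant tests only complete inhibition. Repeat this for any new species.

2. **Assay the whole submission.** Pregrow the YopM–β-lactamase strain in low calcium at 26 °C. Dispense 25 µl per well into 384-well plates, add compounds at about 50 µM, and hold at 37 °C for two hours. Centrifuge, add 10 µl of supernatant to 10 µl of 500 µg/ml nitrocefin, and read absorbance (A) at 490 nm after 30 minutes. This signal does not depend on feedback.

3. **Score the wells.** Subtract blanks for coloured compounds, allow for cell density, and compute 1 − (A_compound − A_null)/(A_vehicle − A_null). Base the cutoff on replicate scatter, aiming to catch about 30% inhibition. Keep reproducible hits with normal promoter readings, since modest inhibitors may look just like this.

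4. **Remove artefacts.** Check toxicity and β-lactamase inhibition, since both lower the signal. Confirm on gels of native effectors and translocators, because substrates can respond differently.

5. **Classify hits that lower expression.** Retest at 37 °C in high calcium, where secretion feedback is off, with an lcrF deletion to show that the signal can fall further. A drop confined to low calcium suggests feedback. A drop in both media suggests an expression effect, so check unrelated genes and virulence plasmid copy number.

6. **Test translocation into host cells.** Broth results may not carry over, and the cells also need inspecting for toxicity. Compounds that block only translocation will be found only by a cell-based primary screen.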